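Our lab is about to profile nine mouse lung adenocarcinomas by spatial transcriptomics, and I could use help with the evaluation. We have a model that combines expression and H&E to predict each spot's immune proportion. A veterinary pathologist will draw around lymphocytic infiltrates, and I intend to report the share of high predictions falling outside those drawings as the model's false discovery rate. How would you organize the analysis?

Have the strongest outside calls regraded before you report them as false discoveries. In human breast cancer, pathologists' outlines can omit whole infiltrates, so correct detections get counted as errors. For mouse lung and your annotator, treat the completeness of the drawings as unknown. The following audit is informative whether the drawings or the model are at fault.

1. Keep the spots inside the drawings as positives.
2. Map one immune estimate from expression alone and another from the image alone, weighting 50 × 50 micron image patches by their overlap with each spot. Unmarked regions where both are high make a workable screen. Where only one is high, inspect the H&E and leave the labels as they are meanwhile.
3. Select as candidates the unmarked spots where your model's prediction exceeds the upper quartile plus 1.5 times the interquartile range.
4. Draw an equal number of random other spots from the same slide to supply the background grade. Add outlined spots where available, to show how accepted infiltrates score.
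5. Cut a 100 × 100 micron H&E crop around each spot, and shuffle the crops under coded names.
6. Ask a second veterinary pathologist to grade infiltration as low, middle or high, coded 1–3. This step matters most, and the reader must not see the groups, predictions or first annotation.
7. Test whether candidates grade above random spots with a one-sided Wilcoxon rank-sum test.
8. Compare candidates with outlined spots, without reading a nonsignificant difference as proof that they are alike.

Candidates that grade above background point to real infiltrates among your apparent errors. The audit covers only the sampled spots, so it won't yield a fully corrected map.

Arrange the second reader now for all nine tumors. Report your planned figure as disagreement with the drawings, and put the three groups' grades beside it.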